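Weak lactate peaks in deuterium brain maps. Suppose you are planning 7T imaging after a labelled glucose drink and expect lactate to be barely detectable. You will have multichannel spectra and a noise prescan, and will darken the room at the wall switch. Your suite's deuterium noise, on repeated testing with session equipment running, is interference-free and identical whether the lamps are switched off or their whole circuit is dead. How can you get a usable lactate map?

Use larger voxels or more averaging. Room lighting can add receive noise in 7T deuterium work, and an untested room calls for switching off the main breaker, where safe, since the wall switch probably leaves some noise. Your suite is equally quiet either way, with no interference, so the breaker offers nothing further.

Check coil positioning and shim, then choose the coarsest resolution that answers your question. Signal-to-noise ratio grows with the square root of averaging time, so doubling it takes four times as long. Go ahead with the wall switch.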